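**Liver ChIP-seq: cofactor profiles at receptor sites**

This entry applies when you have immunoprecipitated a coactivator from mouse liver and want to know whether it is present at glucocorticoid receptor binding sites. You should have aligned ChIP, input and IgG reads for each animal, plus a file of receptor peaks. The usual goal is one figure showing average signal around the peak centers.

1. Process matched input exactly like ChIP, deduplicating before pooling. Poorly matched input makes ratios unreliable.
2. Plot both libraries at receptor sites and position-matched unbound sites. This matters most, because open chromatin alone can lift coverage two- to threefold despite mappability correction, flat IgG and flat controls.
3. For each bin, divide summed ChIP by summed input at receptor sites, then divide by that ratio at controls. This cancels library size and shared recovery bias. Report values near one as no detectable enrichment.
4. Run Fisher's exact test on the four counts. Sites vary, so repeatedly shuffle their labels and tighten the cutoff if clearly over 1% of shuffled bins reach P < 0.01.
5. Confirm that a known target stays enriched, to show that normalization preserves real signal.
6. Inspect input wherever the ratio rises, since a dip can mimic binding.
7. Require loss of signal with the same antibody in knockout liver, or independent confirmation. Active promoters and highly transcribed genes can exceed input without the coactivator.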